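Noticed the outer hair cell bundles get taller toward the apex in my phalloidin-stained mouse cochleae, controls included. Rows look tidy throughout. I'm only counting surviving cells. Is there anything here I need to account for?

No, that's the normal tonotopic gradient. Outer hair cell bundles are short at the high-frequency base and taller toward the low-frequency apex. With tidy rows and the same pattern in controls, there's nothing to correct for in a survival count.

Just keep to the usual counting practice:

1. Compare matching positions along the cochlea, since basal outer hair cells are more vulnerable to most insults. Counts per 100 or 200 µm at set apical, middle and basal locations work well.

2. Take z-stacks that include the cuticular plates. Short basal bundles are easy to miss in a single plane, and a cell can survive without its bundle.

3. Score a cell as missing when a phalloidin-stained supporting cell scar has replaced its cuticular plate. Myosin VIIa with a nuclear stain will settle any ambiguous ones.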